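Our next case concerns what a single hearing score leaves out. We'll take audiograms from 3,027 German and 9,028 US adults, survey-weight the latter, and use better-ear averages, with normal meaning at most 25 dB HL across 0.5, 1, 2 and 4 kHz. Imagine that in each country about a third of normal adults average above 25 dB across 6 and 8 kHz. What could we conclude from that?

An audiogram records the lowest earphone setting at which someone responds, so it reflects sound delivery as well as the ear's sensitivity. That matters at 6 and 8 kHz, where calibration, earphone placement and canal resonance can shift thresholds by roughly 5–10 dB. A shared earphone bias could appear in both countries. But if these adults really heard high tones well, their thresholds would cluster around 5–15 dB, and pushing a third beyond 25 dB in the better ear would need a sustained error of roughly 10–15 dB across both frequencies. Realistic bias could move borderline cases and alter the percentage, but is unlikely to create the finding.

Supra-aural earphones can also collapse older ear canals and mimic high-frequency loss. That would have to happen in both ears of a large share of participants to explain your result, which is implausible. Meanwhile, ageing and noise commonly affect high frequencies first, and your definition of normal includes neither 6 nor 8 kHz, so there is nothing contradictory about passing one average and failing the other.

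You can conclude that a normal four-frequency score often conceals elevated high-frequency thresholds, here in about a third of adults classed as normal in each country. The weighted US figure estimates the surveyed population, while the German figure describes that sample. Better-ear scoring also leaves out one-sided losses. The result doesn't establish the cause or how much everyday listening difficulty these people have.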